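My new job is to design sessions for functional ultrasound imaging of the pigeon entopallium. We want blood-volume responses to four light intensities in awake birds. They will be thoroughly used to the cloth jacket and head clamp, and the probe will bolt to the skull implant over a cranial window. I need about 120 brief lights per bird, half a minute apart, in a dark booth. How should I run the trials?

Attenuation by bone would be most people's first worry, but the window removes bone from the path.

What bothers me is that I am relying on an animal to stay alert through an hour of events with no consequences. Once a subject feels safe, such a session is an invitation to sleep, and an average that mixes waking and sleeping trials probably understates the waking response.

Habituated pigeons nod off in MRI scanners, and my booth sounds no more interesting. I could end up with a flattened intensity curve and call the dimmest light ineffective when it merely fell on closed lids. I don't know how much the ultrasound signal would suffer, so I'll pilot with an infrared eye camera, with and without an incentive. If I'm right, the incentive should keep the eyes open for longer.

The incentive will be the one that practical experience favors in MRI. Subject to ethical approval, I'll remove water the night before and return it afterward. During each 2 s light, whatever its intensity, one pump will deliver about 0.2 ml to a cup at the beak tip, and another will empty it 1 s later. The bird needn't earn it.

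With the head rigidly fixed and the lower jaw free, drinking shifts the skull by less than 0.05 mm. Doppler imaging is sensitive to tissue motion, though, so I'll inspect the pilot frames taken during swallowing.

Reward will bring its own activity, which I would sooner manage than avoid at the price of a sleeping bird. I'll label the responses as light plus water, keep the analysis within the entopallium, and log every sip with a sensor under the jaw.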